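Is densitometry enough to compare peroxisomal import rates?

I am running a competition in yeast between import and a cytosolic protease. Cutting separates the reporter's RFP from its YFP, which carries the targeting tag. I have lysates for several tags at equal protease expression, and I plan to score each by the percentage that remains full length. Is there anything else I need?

Best answer: You need images. Indirect evidence suggests that the protease hitchhikes into peroxisomes on the reporter and cuts it there, making fast and slow tags look alike on gels. Check this against the distribution of RFP, which reaches peroxisomes only when import wins. Use YFP to mark the organelles, subtract background, and divide their mean red intensity by the cytosol's to get B. Then correct for their small volume share, v, roughly 0.0085 in glucose-grown yeast, using f = Bv/(Bv + 1 − v). Order your tags by this approximate imported fraction, with the highest being fastest.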